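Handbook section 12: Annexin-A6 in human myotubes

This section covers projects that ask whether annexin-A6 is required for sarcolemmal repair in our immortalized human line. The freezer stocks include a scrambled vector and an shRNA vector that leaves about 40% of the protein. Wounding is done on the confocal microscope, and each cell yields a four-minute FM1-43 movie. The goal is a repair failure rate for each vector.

Judge each wounded myotube by whether it is still attached an hour later. After incomplete knockdown, the movies alone may leave half the cells without a verdict.

1. Add the shRNA about eight hours after starting differentiation, unless you have shown that depleted myoblasts fuse. Early annexin loss can prevent fusion.
2. Quantify knockdown by immunofluorescence, because lysates include unfused cells.
3. Photograph and number targets and unwounded neighbors on gridded glass, so that an empty position is identifiable.
4. Wound about one square micrometer in 2 mM calcium. Choose a dose most controls survive, so that extra loss stands out.
5. Label traces repaired, unrepaired or undetermined, using controls with and without calcium. A forced cutoff conceals uncertainty.
6. Rephotograph at one hour and calculate missing wounded cells divided by all wounded cells for each vector. Never exclude a vanished cell, since disappearance is the outcome.
7. Verify that neighbors remain and that attached cells are viable. Experience elsewhere is mixed, and weak adhesion or adherent dead cells would invalidate the count.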